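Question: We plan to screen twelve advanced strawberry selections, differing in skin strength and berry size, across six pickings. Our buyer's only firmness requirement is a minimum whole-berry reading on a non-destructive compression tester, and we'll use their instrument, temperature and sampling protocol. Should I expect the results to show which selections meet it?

Best answer: One unrepresentative harvest is the usual fear, but six pickings cover that.

Your reading does lump tissues together, which can bury a difference confined to one of them. Likewise, a scan of all the bone around a healing hole in a mouse skull can miss reduced growth on one surface. This may be why compression can lose much of the genetic signal that separate hand scores of strawberry skin and flesh retain. For mapping or prediction, you would keep both scores until the instrument proved their equal.

But blending misleads only when you need to know about the parts. Your buyer defines a pass by the blended reading itself, so a hidden skin difference cannot change who passes. Expect a direct answer. Run the tester as planned and compare each selection with the minimum.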